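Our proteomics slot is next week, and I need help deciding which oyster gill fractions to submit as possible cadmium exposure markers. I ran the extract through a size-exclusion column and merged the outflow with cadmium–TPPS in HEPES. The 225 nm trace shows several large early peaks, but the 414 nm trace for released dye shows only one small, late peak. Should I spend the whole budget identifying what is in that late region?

Repeat the run with 0.1% SDS in the dye reagent before excluding any region. Proteins can hold on to freed TPPS and shift it toward the complex's 432 nm band. Your protein-rich early peaks could therefore contain cadmium binders that never register at 414 nm. SDS counters this masking.

Make the complex with 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0, and add the detergent last. Leave it out of the column buffer.

Using your most concentrated fraction, compare metal-free dye spectra with and without protein and SDS. The detergent remaining after the streams merge must keep the peak at 414 nm. At that mixing ratio, also verify that the complex is stable and that EDTA gives visible free dye with the fraction present.

Choose regions from the new trace, then collect them with the reagent switched off. Experience with this recipe is limited, and fragile, weak or slow binders may remain invisible. Confirm identified candidates by dye-free, detergent-free calorimetry before developing them as markers.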